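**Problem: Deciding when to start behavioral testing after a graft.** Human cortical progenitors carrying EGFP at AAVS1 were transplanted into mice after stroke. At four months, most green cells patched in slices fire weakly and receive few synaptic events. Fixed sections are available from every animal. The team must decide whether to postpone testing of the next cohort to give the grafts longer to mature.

**Action:** Before postponing, check which neurons you could see. Reporters can shut off during neuronal differentiation, even at AAVS1, so green cells may understate maturity and connectivity. Evidence is limited, so examine your own sections. With EGFP hidden, mark cells positive for human nuclear antigen and NeuN. Then find each animal's fraction, f, with native fluorescence bright enough for patching. If a proportion v of green neurons receive input, the overall proportion lies between fv and fv + 1 − f. If your decision changes within that range, patch nonfluorescent cells and confirm their human origin afterward.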